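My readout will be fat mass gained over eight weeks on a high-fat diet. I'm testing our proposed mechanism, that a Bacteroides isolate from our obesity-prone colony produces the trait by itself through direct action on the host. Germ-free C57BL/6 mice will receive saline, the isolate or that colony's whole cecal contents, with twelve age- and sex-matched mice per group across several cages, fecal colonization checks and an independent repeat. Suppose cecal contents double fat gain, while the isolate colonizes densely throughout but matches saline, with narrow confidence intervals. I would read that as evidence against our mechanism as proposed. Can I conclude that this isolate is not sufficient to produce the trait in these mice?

The mechanism predicts that the isolate, with no other microbes present, will increase fat gain. Colonizing germ-free mice tests that prediction directly, so the issue is whether any part of the design could conceal a real effect.

Germ-free mice have altered gut and immune development, and their diet must be sterilized, which can change its nutrient content. Either might prevent the trait from appearing. However, doubled fat gain with cecal contents shows that these hosts, on this diet, can express it within eight weeks.

A high-fat diet also determines what the bacteria have to eat and could disadvantage a Bacteroides, while oxygen exposure during dosing could weaken the inoculum. Dense colonization throughout disposes of both as causes of failed exposure. Saline supplies no calories, and any culture medium carried in a small inoculum is negligible against eight weeks of feeding.

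Cecal contents supply more than the isolate, including other organisms, their metabolites and signals that mature the gut. The isolate might need these to switch on a fat-promoting activity or to make the host responsive. That would be dependence on partners, however, and the proposal is that it acts by itself. This possibility leaves room for a different mechanism without rescuing the stated one.

Finally, colonization can shrink the enlarged germ-free cecum and so mask a gain in body weight, but the readout here is fat mass. Several cages and an independent repeat address cage effects, and narrow confidence intervals exclude anything approaching the doubling.

None of these risks undermines the inference, so the experiment should proceed as planned. Given those results, the isolate is not sufficient to produce the trait in these mice under the tested conditions, and that is evidence against the mechanism as proposed.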